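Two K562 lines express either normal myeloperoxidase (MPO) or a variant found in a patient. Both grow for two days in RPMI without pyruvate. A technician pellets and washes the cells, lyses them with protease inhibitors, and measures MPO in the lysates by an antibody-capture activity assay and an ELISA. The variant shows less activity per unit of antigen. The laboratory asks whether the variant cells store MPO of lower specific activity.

**When can culture medium distort a comparison of MPO activity to antigen?**
Distortion arises when secreted MPO sits in medium for hours. Hydrogen peroxide formed there inactivates it to a degree that varies by line, yet the protein still registers in an ELISA. Such experiments need catalase during culture.

**Does that apply to these samples?**
It does not, because the technician assayed lysates of washed cells. This enzyme was stored inside the cells, and the secreted fraction was discarded. Catalase in the medium does not improve intracellular specific activity, so the lack of pyruvate gives no reason to repeat the cultures with it.

**How should the laboratory analyze its data?**
It should use the ordinary ratio. Read activity and antigen from separate wells against the same purified MPO, keep the dilutions within both standard curves, and compute 100 × active MPO / total MPO. If the deficit holds across independent cultures, the variant cells store MPO of lower specific activity. Whether that reflects heme incorporation, processing or catalysis is a further question.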